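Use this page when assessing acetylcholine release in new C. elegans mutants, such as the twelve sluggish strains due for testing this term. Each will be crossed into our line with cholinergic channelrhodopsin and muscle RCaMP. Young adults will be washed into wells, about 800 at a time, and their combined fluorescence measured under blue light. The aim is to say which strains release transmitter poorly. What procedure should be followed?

A quick table of peak heights could list badly impaired strains as normal. Severe loading or priming defects can leave the peak intact and show up as an earlier decline.

1. Test *unc-17(e113)* first, alongside two wild-type pools, in triplicate, under standard and reduced blue light. Its decline must clear wild-type scatter to be usable. Peaks that differ only in reduced light suggest that brighter stimulation conceals the defect.
2. Keep the stimulus on for 120 seconds in every run. This control only drops below wild type after about 20–25 seconds, so short runs miss it.
3. Remove baseline and the blue-light offset, which would otherwise bias the curves.
4. Tabulate raw peaks, since some defects do alter amplitude.
5. Plot N(t) = ΔF(t)/ΔF(peak) for each well to expose differences in decline.
6. Flag strains that differ reproducibly on either measure. Mark the others "unresolved", because the priming mutant *unc-18(e234)* shows no early decline, and test those sluggish strains by an independent method.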